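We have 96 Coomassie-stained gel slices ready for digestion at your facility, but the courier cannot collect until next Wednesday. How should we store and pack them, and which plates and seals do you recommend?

Coomassie-stained slices will keep well until Wednesday.

- Use a 96-well V-bottom polypropylene plate, preferably low-binding, with a matching silicone cap mat. Avoid polystyrene and adhesive films, which can contaminate samples or lift.
- Rinse the slices in ultrapure water and place one per well, just covered with water or 1% acetic acid. Wear gloves to limit keratin.
- Store sealed at 4 °C. For delays of several weeks, remove the liquid and freeze at −20 °C.
- Before collection, remove most of the liquid to prevent leaks between wells. Reseal, tape a rigid lid on top, bag the plate and pad it upright with cold packs. Dry ice is unnecessary.

Mark A1, enclose a plate map and email a copy. Confirm the plate type before loading, as robotic digestion may require a particular one.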